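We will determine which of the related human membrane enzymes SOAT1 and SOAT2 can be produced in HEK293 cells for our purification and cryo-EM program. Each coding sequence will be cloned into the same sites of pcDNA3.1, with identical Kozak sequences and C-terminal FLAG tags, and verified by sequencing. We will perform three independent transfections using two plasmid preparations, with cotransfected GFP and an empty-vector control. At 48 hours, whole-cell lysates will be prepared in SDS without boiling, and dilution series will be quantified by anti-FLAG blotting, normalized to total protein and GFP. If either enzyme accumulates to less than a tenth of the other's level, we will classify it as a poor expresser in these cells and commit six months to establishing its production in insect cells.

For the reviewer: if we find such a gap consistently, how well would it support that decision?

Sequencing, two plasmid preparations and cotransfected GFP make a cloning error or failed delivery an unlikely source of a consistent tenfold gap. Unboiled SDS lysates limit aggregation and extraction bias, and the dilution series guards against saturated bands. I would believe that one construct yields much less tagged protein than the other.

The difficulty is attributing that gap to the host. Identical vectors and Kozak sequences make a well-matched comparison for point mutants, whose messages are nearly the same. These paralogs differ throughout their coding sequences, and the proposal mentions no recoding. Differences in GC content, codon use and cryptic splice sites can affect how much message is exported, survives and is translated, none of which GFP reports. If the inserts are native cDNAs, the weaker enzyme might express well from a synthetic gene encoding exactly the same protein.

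But if the messages differ that much, can we assume that one vector suits them equally? Each transcript begins with a leader supplied by pcDNA3.1, and how that leader folds depends on the sequence that follows it. It could hinder translation or shorten the life of one message while sparing the other. Even the native gene might then express well from another backbone. Every proposed replicate uses the same backbone, so consistency cannot exclude this possibility.

I would ask the applicants to spend a few weeks subcloning both inserts, with Kozak sequences and FLAG tags unchanged, into a vector that differs between the promoter and the start codon. They should blot these alongside the original pair and compare the ratio of SOAT1 to SOAT2 within each vector. A gap that closes would show that the classification depended on the construct. A gap that persists would make a cause within the gene or protein more plausible, and recoding or another host would then deserve the effort. Until that comparison is made, I would not support the six month commitment.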